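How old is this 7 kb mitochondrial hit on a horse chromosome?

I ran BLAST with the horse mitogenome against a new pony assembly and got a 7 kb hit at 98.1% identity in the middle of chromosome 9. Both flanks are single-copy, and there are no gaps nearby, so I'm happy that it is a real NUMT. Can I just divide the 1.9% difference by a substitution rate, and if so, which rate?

Hold off until you know whether other horse assemblies also give 98% at that spot. Your flanks vouch for the address only. Assembly or polishing can apparently replace an old NUMT's bases with real mitochondrial sequence, and if yours is truly nearer 90%, your date would be around a fifth of the right one. That cause is inferred, and most loci are fine, but the test is cheap.

First, search for your flanks in independently built horse, donkey and zebra genomes, and extract whatever lies between them. Call the NUMT missing only where the two flanks meet.

Second, paste two copies of one mitogenome end to end, since it is circular, and align every extracted sequence to that. **Compare the percentages.** They should barely differ. If your pony stands several points above other breeds, suspect its sequence.

Third, if they disagree or you find nothing to compare, rebuild the insert from raw long reads anchored in the flanks, or sequence flank-anchored amplicons. Failing that, say only that the identity is unverified and the insertion could be much older than it implies.

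Fourth, bracket it. A copy in donkeys puts it before their split from horses, while a clean empty site points to a later date. Look at several animals, as hybridisation and assembly errors can confuse this.

Fifth, date the confirmed sequence, dropping the control region and alignments of 150 bp or less. If it is over 80% identical and under roughly 10 million years old, reconstruct the clade's ancestral mitogenome. Where ancestor and modern horse differ, count the share f of sites at which the NUMT sides with the horse. Multiply the ancestor's age by (1 − f). Overwriting skews this too, so it is no way around the comparison. For something older, divide the NUMT-to-mtDNA Kimura distance by the sum of the nuclear rate (about 2.2 × 10⁻⁹ per site per year) and the mitochondrial rate. Get the latter for your segment by averaging pairwise species distances, each divided by twice the split time.

Finally, check against your bracket and a mitochondrial tree, and give a range, as mismatches are common. A near-perfect match shared with long-separated species calls for another look at the sequence.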